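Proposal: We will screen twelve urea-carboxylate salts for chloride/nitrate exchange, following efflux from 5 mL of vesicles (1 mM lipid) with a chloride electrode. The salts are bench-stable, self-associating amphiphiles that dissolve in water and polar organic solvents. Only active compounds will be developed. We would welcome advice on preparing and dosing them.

Review: These molecules associate with one another, and will sit in a concentrated solution before meeting a membrane. Such substances can take different forms in different liquids, so equal doses need not act equally. Here, some salts that release chloride when added from DMSO can show no significant transport from plain water, and you could discard a working compound. Yet some are similarly potent from DMSO and 95:5 water/ethanol in a pH-gradient assay. The discrepancy is unexplained, and other laboratories' results are mixed.

I recommend 5 mM stocks in neat DMSO as the default. Add 100 µL directly to the stirred vesicles for 10 mol%, then increase the volume, with matched DMSO blanks. Check representative salts from water and 95:5 water/ethanol at the same dose on the same vesicle batch. Report stock solvent and concentration with each potency, and retest any aqueous negative from DMSO before dropping it.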